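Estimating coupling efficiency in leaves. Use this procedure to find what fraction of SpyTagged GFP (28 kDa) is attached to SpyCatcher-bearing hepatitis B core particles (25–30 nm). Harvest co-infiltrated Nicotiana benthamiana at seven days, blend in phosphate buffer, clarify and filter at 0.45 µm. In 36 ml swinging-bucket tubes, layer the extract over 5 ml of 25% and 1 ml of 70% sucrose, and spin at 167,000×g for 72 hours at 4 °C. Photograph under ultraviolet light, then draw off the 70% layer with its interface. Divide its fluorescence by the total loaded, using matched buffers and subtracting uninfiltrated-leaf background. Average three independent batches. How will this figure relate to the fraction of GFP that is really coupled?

Your readout counts fluorescent GFP at the bottom of the tube, whether attached or free, so consider what would happen with no coupling at all. Free GFP sediments at roughly 2.5 S. At this force, allowing for cold buffer, it moves roughly 0.7–1 mm per hour, or 5–7 cm in 72 hours. That is about the height of your extract column.

The 25% sucrose slows it around threefold, but that layer is only about a centimetre deep and takes roughly a day and a half to cross. GFP is also denser than either sucrose layer, so buoyancy will not stop it. As a rough estimate, a third to a half of the free GFP could reach the interface you collect. Uninfiltrated leaves correct for plant fluorescence but cannot reveal this.

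Your figure will therefore overestimate coupling, badly if true coupling is low, and you could see a convincing green band with none. Shorten the spin to about 2.5–3 hours, which should collect the much faster particles while free GFP moves only a few millimetres. Run SpyTagged GFP without cores alongside, and confirm covalent attachment by comparing shifted and free GFP on an anti-GFP blot of boiled, unfractionated extract.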